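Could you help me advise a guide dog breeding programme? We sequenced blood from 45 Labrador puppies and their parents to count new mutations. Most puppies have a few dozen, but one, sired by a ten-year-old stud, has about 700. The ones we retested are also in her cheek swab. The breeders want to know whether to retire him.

Hold off on that advice. If blood cells lacking a chromosome segment have overgrown in either parent, ordinary variants inherited from that segment will look new. They would be in the puppy's cheek too.

Map the 700 calls. Wherever they bunch together, check whether one parent has far fewer heterozygous genotypes than other dogs, plus occasional reads matching the puppy's alleles. If so, exclude that stretch and count again. A few dozen remaining calls give no mutation-related reason to retire him. Only an excess spread across chromosomes warrants a germline investigation.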